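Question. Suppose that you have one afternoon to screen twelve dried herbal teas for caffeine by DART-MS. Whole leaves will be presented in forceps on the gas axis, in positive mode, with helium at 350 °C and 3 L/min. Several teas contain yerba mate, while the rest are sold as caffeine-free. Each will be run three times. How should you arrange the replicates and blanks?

Model answer. Any running order assumes that a sample leaves the instrument when it is withdrawn. Fragile material exposed to a hot current may not, because pieces break off, settle downstream and keep contributing signal. Mate fragments in the inlet could thus put caffeine into all three replicates of the next tea, making a false positive look reproducible. Randomising would only scatter the error.

The presentation must change first, since bare dried leaves can scorch and shed even though they are not powders. For each replicate, place 10 mg in the tip of a fresh folded filter-paper cone, clamp it shut and fix it on the gas axis for 30 s. Caffeine passes through while the solids stay behind. Begin with an empty cone, run the supposedly caffeine-free teas before the mate blends, and require a clean empty-cone blank after every strong sample.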